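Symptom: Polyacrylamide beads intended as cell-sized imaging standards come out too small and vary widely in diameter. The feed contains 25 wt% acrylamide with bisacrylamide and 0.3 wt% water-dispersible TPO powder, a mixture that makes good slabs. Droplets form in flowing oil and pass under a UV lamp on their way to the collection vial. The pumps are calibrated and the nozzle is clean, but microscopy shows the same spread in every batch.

Likely cause: There is too much initiator powder. Check its label, since such products can be 95% surfactant. That goes unnoticed in slabs, but at a nozzle it reduces interfacial tension, so the stream stretches into a jet and fragments unevenly. As little as 0.1 wt% can do this.

Remedy: Dilute the powder tenfold at a time and keep the lowest level that reliably gels on a photorheometer. Otherwise, try 0.001 wt% by dispersing 10 mg in 10 g of water and using 50 mg of that per 5 g of feed. Leave the monomer concentrated. Allow roughly 20 minutes of light, and no less than ten film gel times, with illuminated tubing volume equal to that time multiplied by total flow. Reduce the flow if jetting persists.

Verification: Look for a diameter coefficient of variation under 10% across about 100 beads in oil. The suggested loading is borrowed from another monomer, so confirm conversion by FTIR. Treat debris or haze with longer exposure first. Weak lamps or heavy oxygen ingress may still require extra powder, after which sizes need rechecking.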